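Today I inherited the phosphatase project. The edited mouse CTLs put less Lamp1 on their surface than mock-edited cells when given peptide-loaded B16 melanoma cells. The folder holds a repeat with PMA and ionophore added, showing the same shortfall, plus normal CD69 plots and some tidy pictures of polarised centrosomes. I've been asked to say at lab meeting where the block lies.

I'm tempted to say fusion, but what have the drugs actually skipped? They get around TCR signalling, while full secretion still needs integrins engaging the target. Poor grip or pulling would fit everything here. Those pictures only show cells that managed to attach, and centrosomes can polarise despite an integrin defect anyway.

I need 90-minute Lamp1 and CD69 readings for medium, targets, drugs (10 ng/mL PMA, 1 µM A23187) and the combination. My key number is combination Lamp1 minus drugs-only Lamp1. If that alone collapses, I'll suspect contact. If drugs-only secretion drops against a clearly responding control, I'll suspect the secretory machinery.

I'll also run two-colour conjugates, dividing double positives by all T cells, then try ICAM-1 adhesion and DNA tension probes if integrins look responsible.

Experience elsewhere is mixed, so I must see whether 10 µg/mL anti-LFA-1 removes the target increment here, relative to isotype. Our B16 cells may lack ICAM-1 and engage other integrins, so I'll stain them first.

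At the meeting, adhesion, granule delivery and fusion all stay on my slide.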